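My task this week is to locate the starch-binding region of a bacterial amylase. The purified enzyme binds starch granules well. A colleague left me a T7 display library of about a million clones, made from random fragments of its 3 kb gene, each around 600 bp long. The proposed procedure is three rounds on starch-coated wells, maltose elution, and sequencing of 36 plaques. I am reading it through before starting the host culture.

A few dozen plaques reveal only clones that make up several percent of a pool. Because glycan panning may net just 10- to 15-fold per round, a binder starting near 10⁻⁸ in a metagenomic library stays hidden after three rounds.

My fragments, however, all come from one short gene. If the domain spans about 300 bp, roughly a tenth of them should contain it, and about a sixth of those should have the correct orientation and frame. That puts useful clones around 1%, however many total clones there are. Even if poor folding cuts this to 0.1%, three tenfold gains in odds would bring them to about half the pool. I have no reason to lengthen the procedure.

I'll run the three rounds as proposed, keep each lysate, and sequence the 36 plaques. Then I'll align the in-frame inserts to the gene and look for their shared interval. Finally, I'll purify that region and check that it binds starch on its own.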